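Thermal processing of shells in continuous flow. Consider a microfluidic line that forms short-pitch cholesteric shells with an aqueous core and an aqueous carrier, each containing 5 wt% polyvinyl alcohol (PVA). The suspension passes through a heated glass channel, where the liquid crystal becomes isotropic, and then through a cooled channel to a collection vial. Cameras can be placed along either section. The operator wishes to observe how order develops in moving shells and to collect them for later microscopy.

Every shell in this line returns from the isotropic to the cholesteric phase, and that history determines the PVA grade. The customary 87–89% hydrolyzed material is attractive for its surface activity. However, shells protected by 80–89% grades can pass through the heater intact and rupture within seconds of reordering. Longer chains are no remedy. Acetate groups may enter the isotropic liquid and leave bare patches when expelled, although this explanation is untested.

First, measure the mixture's clearing onset and confirm that crossing it is necessary. Here it is, since reordering is the subject of the experiment.

Second, and most importantly, prepare both core and carrier with PVA of at least 98% hydrolysis, dissolved at about 90–95 °C to 5 wt%. A 99+% grade of 85–124 kg/mol maintains tangential anchoring up to clearing. A 98% grade of 13–23 kg/mol also protects the shells, but permits a few focal conic domains on their thin side.

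Third, take a small sample through the full temperature range on a hot stage, approaching clearing at about 0.3 K/min. Count intact shells before and afterward, and begin recording before cooling. Birefringence that rises evenly is associated with survival, whereas isolated bright islands warn of failure. Repeat the count in the line itself. If shells burst, increase the hydrolysis before altering the cooling rate.

Finally, expect the collected shells to show irregular fans that reorganize very slowly. Uniform reflectors must instead be produced and annealed without clearing. Deliberate focal conic textures are also obtained below clearing, using an amphiphilic stabilizer such as 1 wt% Pluronic F-127, which starts switching the anchoring roughly 14 K below the transition.

The survival evidence is qualitative and confined to one family of mixtures. Rupture may be milder at 1 wt% PVA or with other liquid crystals. Repeated cycling is unproven, so a recirculating line requires a count after each pass.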